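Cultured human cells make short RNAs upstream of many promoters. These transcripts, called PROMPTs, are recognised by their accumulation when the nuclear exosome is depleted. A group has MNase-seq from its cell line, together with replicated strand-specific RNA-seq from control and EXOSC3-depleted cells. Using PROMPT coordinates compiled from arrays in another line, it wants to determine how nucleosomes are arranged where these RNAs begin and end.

Steady-state abundance is synthesis rate divided by the decay constant. Removing an RNA's main decay route therefore raises its level, whereas other RNAs change little. An inherited list records that response imperfectly and in other cells.

If a fraction q of entries are nonmembers, the average occupancy is (1 − q)P + qS, where P and S are the member and nonmember profiles. Wherever P is flat, all the shape comes from S, however small q is. Adding loci cannot remove this bias, so we must separate the groups by their defining response.

1. Normalise RNA coverage per ten million mapped reads and average replicates.

2. Calculate (depleted + 1)/(control + 1) along each strand. Confirm entries with sustained elevation of about twofold or more.

3. If possible, call transcripts afresh from this ratio with a hidden Markov model favouring long runs. Exclude snRNAs, snoRNAs, rRNAs and artefacts of the depletion. Merge same-strand fragments, starting from a 450 bp gap or choosing it by RT-PCR. Discard calls below 100 nucleotides or in the bottom third of nonzero depleted-cell coverage. Match to the list by overlap of at least 25% of either length.

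4. Compare coverage and fold change between groups. Well-covered nonresponders are doubtful members, though another nuclease may degrade them. Faint entries remain undecided.

5. Plot full, confirmed and unconfirmed sets in unscaled 500 bp windows around both ends, alongside coding genes and stable noncoding RNAs.

6. Estimate P from confirmed entries. Withhold any feature concentrated in the others, and examine surviving features for neighbouring genes and nuclease bias.

7. Check boundaries against independently mapped ends. Since scattered ends blur troughs, flatness means only that no well-defined depleted region is seen.

These thresholds come from yeast, where the evidence is limited and establishes no mechanism. Vary them, and repeat in a second line if you can.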